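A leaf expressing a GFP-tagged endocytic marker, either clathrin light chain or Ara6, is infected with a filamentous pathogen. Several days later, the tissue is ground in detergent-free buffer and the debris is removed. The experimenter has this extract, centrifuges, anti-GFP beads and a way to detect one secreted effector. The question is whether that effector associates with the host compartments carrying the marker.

The procedure follows from the route that cargo takes.

1. Endocytosed cargo starts in a small coated vesicle, which would sediment at about 100,000 × g. Stopping the argument here suggests discarding everything that pellets sooner.
2. Plant vesicles, however, lose their coats gradually and reach the early endosome still bearing clathrin. Ara6 also sits on endosomes.
3. Either bait can therefore retrieve larger compartments, which tend to sediment at lower force.
4. A preliminary 30,000 × g spin can thus remove most of the recoverable cargo. Effector left to pellet afterwards may belong to other vesicles, including the pathogen's, so its presence in a crude pellet predicts little.

Accordingly, collect the 30,000 × g pellet, resuspend it without detergent and make it the main input for the beads. Spin the supernatant at 100,000 × g and capture that pellet separately, expecting weak effector recovery.

This mechanism is likely but unproven, and the preference is known only qualitatively in Nicotiana benthamiana with Phytophthora infestans. Check yours by comparing tissue-matched eluates for total effector and effector divided by captured bait.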